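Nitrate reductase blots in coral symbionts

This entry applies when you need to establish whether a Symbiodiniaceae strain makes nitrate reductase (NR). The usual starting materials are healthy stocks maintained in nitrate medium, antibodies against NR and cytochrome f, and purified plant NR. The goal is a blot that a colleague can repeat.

A quick blot of stock cultures could wrongly label the strain NR-negative, because steady growth on nitrate often leaves the enzyme undetectable.

1. Reserve replete cells, then hold at least three exponential cultures without nitrogen for four days. Starvation prepares them to accumulate NR on resupply.
2. Collect a baseline, then divide each among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium to isolate nitrate's effect. Never mix the sources, as ammonium suppresses the response.
3. Provide about 150 μmol photons/m²/s, since darkness weakens induction.
4. Harvest after three and six hours and extract promptly, because NR disappears within hours of nitrate removal.
5. Include plant NR to test detection and an induced extract to test sample preparation.
6. Divide background-corrected NR (about 110 kDa) by cytochrome f (about 32 kDa) to correct for loading. Size alone cannot identify NR, so confirm it by peptide competition.

These timings rest on few strains. Adjust them until yours gives a low baseline and a repeatable rise.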